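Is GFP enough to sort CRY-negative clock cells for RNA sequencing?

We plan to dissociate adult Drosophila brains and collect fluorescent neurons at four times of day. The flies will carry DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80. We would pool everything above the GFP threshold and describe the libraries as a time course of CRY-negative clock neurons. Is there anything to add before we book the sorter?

The usual approach is to subtract the CRY-expressing cells on paper and name the sample after what is left, but this genotype does not subtract them all. In stained brains, the fifth s-LNv and the CRY-positive LNd lose GFP, while the PDF-positive s-LNvs keep it, although they count as CRY-positive. Any that pass your gate will contribute their RNA to the pool.

That persistence is known from antibody staining. Whether their native fluorescence would cross a sorting threshold is an open question, so begin with imaging.

Stain your sorting stock and a stock without GAL80 for GFP and PDF. Use the same non-saturating settings for both, and inspect the dorsal projections along with the somata. Because you need these neurons out of the sample, try adding Pdf-GAL80, which by itself removes this driver's GFP from PDF cells. Image the new stock to see what remains, and check a pilot sort for Pdf transcript.

Book the full time course once the combined stock shows no GFP in the PDF-positive s-LNvs.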